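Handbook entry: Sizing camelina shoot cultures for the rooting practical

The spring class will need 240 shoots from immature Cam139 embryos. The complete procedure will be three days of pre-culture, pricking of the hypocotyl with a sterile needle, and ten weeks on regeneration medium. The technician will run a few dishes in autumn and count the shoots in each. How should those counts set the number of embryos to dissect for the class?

1. Check which treatments the class cultures will receive, since the pilot must represent them. When pricked Cam139 embryos are also inoculated with Agrobacterium LBA4404/pSB1 and grown without selection, they give more than twice as many shoots, and a pricked-only pilot predicts too few. This procedure has no inoculation, so an ordinary uninoculated pilot is the right measure.
2. Run replicate dishes with the needle, media and transfers planned for spring. Wounding itself affects shoot number, so prick both batches in the same way.
3. At ten weeks, divide total shoots by starting embryos. Include embryos that produced nothing, because some will fail in spring too.
4. Use that yield as it stands. There is no infection loss to subtract and no gain from inoculation to add.
5. Look at the spread between dishes, which shows how much reserve is sensible. Uneven dishes call for more spares.
6. Divide 240 by the yield per embryo, round up, and dissect that number plus the reserve.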